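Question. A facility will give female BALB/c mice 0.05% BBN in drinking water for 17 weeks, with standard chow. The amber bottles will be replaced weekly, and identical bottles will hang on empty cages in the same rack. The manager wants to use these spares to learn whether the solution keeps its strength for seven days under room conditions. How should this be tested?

Model answer. The pairing of strain and sex attracts attention, because a carcinogen can strike different organs at different speeds in different hosts. Most BALB/c females on this regimen develop carcinoma of the renal pelvis or ureter, and early deaths, probably from those tumors, are common. A result based on bladder histology, or on all the mice surviving, could therefore mislead.

For that to distort a measurement, however, the measurement must depend on the animals. These mice may well develop upper tract cancer, but it cannot change the contents of a bottle on an empty cage.

A routine stability test will do. Sample several spare bottles at filling, midweek and day seven, measure BBN by a validated chromatographic assay against fresh standards, and compare each result with that bottle's starting concentration.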